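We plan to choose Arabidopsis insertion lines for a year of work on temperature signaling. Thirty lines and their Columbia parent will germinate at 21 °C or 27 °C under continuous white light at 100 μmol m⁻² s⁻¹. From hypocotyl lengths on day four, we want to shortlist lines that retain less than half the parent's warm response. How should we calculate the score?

Start with mean cool length C and mean warm length W. The percent response is R = 100 × (W − C)/C, and each line's score is its R divided by Columbia's. Every score therefore depends on Columbia responding well.

Under the planned light, Columbia's R will be only about 20%, largely because the blue-light receptor CRY1 restrains warm elongation. A line with half that response falls short by just a tenth of its cool length. Ordinary seedling variation could then decide the shortlist.

At 10 μmol m⁻² s⁻¹, Columbia's R is about 150%, and a halved response falls short by three quarters of the cool length. If bright light is essential, four days at 21 °C before four at the two test temperatures also gives a large denominator at 100. Mutants can behave differently between these setups, so a score applies only where it was measured.

Pilot Columbia at both temperatures at 10 and 100. Unless it responds strongly at 100 under your lamps, screen at 10 and report absolute lengths beside every score.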